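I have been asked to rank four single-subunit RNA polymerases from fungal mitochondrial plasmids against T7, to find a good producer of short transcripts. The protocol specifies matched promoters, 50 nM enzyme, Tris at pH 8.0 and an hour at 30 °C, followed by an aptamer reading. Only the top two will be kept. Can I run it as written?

What bothers me is that enzymes from very different homes all get a buffer inherited from the benchmark. A common setting rewards whoever happens to be best adapted to it. I remember that comparisons of real and simulated brain activity can swap winners depending on whether one analyses the most active moments or random ones, even though both datasets get identical treatment.

My equivalent of that selection rule is pH. If a fungal enzyme prefers another value, I will score it too low and may throw it out.

I know that polymerases mined from phage genomes can peak sharply around pH 6.5, lose two- to sixfold in T7 buffer, and still look poor at 7.0. For these fungal relatives that is only a suspicion, so I will check before cutting anything. The first plate will include 40 mM MES at 6.5 and HEPES at 7.5 and 8.0, all read after dilution into neutral dye buffer. If the order changes, I will titrate in half units and rank each at its best.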